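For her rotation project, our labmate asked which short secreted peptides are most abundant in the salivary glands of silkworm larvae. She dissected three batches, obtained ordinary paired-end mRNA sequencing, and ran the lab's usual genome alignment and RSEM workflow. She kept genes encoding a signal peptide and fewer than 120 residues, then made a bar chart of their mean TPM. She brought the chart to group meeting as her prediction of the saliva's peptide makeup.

The reviewer asked her to redraw it from coding regions alone. A tall bar might reflect reads piled in a long 3′ untranslated region, even when little peptide is made, and dividing by transcript length cannot repair that. Each bar should show aligned coding bases per base of coding sequence, divided by that quantity's sum over all coding genes, times a million, averaged over batches. She should then browse each front-runner's alignments for coverage of the mature peptide. Because this remedy is largely untested, saliva mass spectrometry would be a useful check.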